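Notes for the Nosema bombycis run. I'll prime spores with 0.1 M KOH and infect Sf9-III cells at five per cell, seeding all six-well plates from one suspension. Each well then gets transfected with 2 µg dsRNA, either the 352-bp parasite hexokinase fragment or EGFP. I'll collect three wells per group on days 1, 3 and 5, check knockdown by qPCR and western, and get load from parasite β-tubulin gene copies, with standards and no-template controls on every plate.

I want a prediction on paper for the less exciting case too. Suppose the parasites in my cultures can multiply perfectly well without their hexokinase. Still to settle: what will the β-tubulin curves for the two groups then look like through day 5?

If hexokinase is dispensable, the curves could separate only if its dsRNA did something that the EGFP dsRNA doesn't. The obvious candidate is silencing of the host's hexokinase, which could leave the parasites with poorer cells to grow in. That would generally need near-perfect matches of about 20 bases, and microsporidian and moth sequences are so divergent that these are unlikely in a 352-bp fragment. A quick search against Spodoptera transcripts would cover it. General transfection stress may slow growth, but both groups receive the same reagent and mass of dsRNA, so it should affect them alike.

Your qPCR will also count DNA from inoculum spores that never germinated. At five spores per cell, that could be a substantial part of the day 1 signal and flatten the early rise. It is shared by both groups, though, and matters less as the parasites multiply. Because you are measuring genomic copies, changes in β-tubulin expression won't distort the load.

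I'd write down that the two curves rise together and overlap within well-to-well scatter, starting at similar values on day 1 and climbing through days 3 and 5, with no consistent deficit in the hexokinase group. Any late slowing as the cultures crowd should be shared. Hexokinase transcript and protein, normalised to a parasite reference, should still fall if the knockdown works. That combination would mean that the parasites tolerate the depletion you achieved over those five days.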